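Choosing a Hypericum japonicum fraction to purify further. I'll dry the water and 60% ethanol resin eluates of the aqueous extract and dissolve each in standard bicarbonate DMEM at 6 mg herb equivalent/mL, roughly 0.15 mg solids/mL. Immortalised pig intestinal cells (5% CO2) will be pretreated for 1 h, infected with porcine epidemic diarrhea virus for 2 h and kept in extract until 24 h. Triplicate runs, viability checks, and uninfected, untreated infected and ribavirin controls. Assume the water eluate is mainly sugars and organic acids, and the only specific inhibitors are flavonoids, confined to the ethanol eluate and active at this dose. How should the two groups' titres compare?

Let's imagine we picked the wrong fraction even though every control behaved. Something in an eluate would have had to lower the titre without killing cells, and the ribavirin and untreated wells couldn't reveal it because they contain no extract. Acidity is the obvious candidate, since the water eluate carries organic acids, and a pH shift could affect viral entry or stability while leaving viability intact.

So we put a size on it. Even if all 0.15 mg/mL were citric or malic acid, we would be adding only a little over 2 mM of acid equivalents. Standard DMEM holds about 44 mM bicarbonate, and the incubator fixes the CO2. Consuming 2 mM of that lowers the equilibrium pH by roughly 0.02 units, and less in practice because part of the solid is sugar. We would need a shift of several tenths of a unit, and so at least ten times more acid, before worrying. The sugars add under 1 mOsm to a medium of over 300, so osmotic stress fails as an explanation too.

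We could also be misled at the last step, if flavonoids carried over in the harvest inhibited the titration itself. But serial dilution cuts them a hundredfold or more by the wells that usually set the endpoint. That would matter only for very low titres, and it would exaggerate the activity of the correct fraction without reversing our ranking.

We should therefore expect a clearly lower titre with the 60% ethanol eluate, while the water eluate stays close to the untreated infected control. We can't predict the size of the drop from these facts, and exposure throughout infection won't tell us which stage is blocked. With viability preserved, the ethanol eluate is the one we take forward for purification.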